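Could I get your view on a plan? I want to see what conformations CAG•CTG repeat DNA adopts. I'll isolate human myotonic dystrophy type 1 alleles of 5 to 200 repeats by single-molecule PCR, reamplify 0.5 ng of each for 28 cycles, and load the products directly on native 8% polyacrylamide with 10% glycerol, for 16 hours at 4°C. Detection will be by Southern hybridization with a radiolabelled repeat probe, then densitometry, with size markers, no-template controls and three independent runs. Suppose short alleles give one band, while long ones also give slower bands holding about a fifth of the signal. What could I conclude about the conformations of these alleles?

A native gel reports size and shape at loading, and the repeat probe detects any molecule carrying the repeat. So we need to ask when a slow species could have formed.

Your 0.5 ng of amplicon is roughly a billion copies, enough to approach plateau in about 10 to 15 cycles. In the remaining cycles, products increasingly melt and reanneal without being copied. Repeat strands can pair out of register, and polymerase stutter supplies partners of different lengths, even from a single starting molecule. The resulting slipped duplexes and heteroduplexes carry loops that slow migration, and a cold gel preserves them. Both effects grow with repeat length and could readily account for a fifth of the signal.

If these alleles were ordinary duplexes in the cell, you would therefore still expect one band for short alleles and extra slow bands for long ones. Independent runs would reproduce the pattern, and no-template controls would stay blank.

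You could conclude only that long-repeat PCR products contain slower species, most likely mispaired during amplification. The 20% would not measure the alleles' own conformations, which PCR erases at the first denaturation. To check, dilute the product into fresh reagents for two or three cycles, which should deplete the slow bands, and run excised bands on a denaturing gel to look for mixed lengths. To study structure formation, compare length-verified cloned fragments that have never been denatured with deliberately melted and reannealed aliquots. Claims about structures in patients would need unamplified genomic DNA.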